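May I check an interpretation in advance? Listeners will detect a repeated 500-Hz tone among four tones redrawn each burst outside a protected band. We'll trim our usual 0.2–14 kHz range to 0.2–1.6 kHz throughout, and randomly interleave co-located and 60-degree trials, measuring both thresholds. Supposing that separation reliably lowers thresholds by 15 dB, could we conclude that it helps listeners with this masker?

Practice is the familiar objection, but interleaving spreads it over both positions. Your design does draw random distractors in close to the target, which can make a scene much harder to sort out, probably because the sounds become confusable. For sparse tones limited to three octaves, thresholds can climb by about 20 dB, and spatial release can change greatly. That misleads people who borrow a broadband baseline or carry their result over to another range.

You are doing neither. Both thresholds come from the same narrow masker, and your claim concerns that masker alone. The narrowing may well raise your baseline, but whatever masking it adds belongs to the stimulus you are asking about. Subtract separated from co-located threshold for each listener, as usual, and report the mean with its confidence interval. A reliable 15 dB difference would support your conclusion.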